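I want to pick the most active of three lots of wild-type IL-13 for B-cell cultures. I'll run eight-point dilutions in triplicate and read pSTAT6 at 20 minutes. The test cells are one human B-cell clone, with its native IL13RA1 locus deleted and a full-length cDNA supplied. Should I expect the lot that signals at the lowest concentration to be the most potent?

You are letting an upstream event speak for a whole response, which overstates success if some samples have a hidden block further along. That can happen across human donors, whose differing amounts of truncated IL-13Rα1 leave phosphorylation working but restrain outputs such as CD23.

For this to occur, however, the cells must make the short receptor. It comes from the native locus, which your clone lacks, and all three lots will meet the same full-length receptor and downstream machinery. So yes, expect the curves to reflect relative potency. Go ahead with pSTAT6, fit each dilution series, and take the lot with the lowest half-maximal concentration.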